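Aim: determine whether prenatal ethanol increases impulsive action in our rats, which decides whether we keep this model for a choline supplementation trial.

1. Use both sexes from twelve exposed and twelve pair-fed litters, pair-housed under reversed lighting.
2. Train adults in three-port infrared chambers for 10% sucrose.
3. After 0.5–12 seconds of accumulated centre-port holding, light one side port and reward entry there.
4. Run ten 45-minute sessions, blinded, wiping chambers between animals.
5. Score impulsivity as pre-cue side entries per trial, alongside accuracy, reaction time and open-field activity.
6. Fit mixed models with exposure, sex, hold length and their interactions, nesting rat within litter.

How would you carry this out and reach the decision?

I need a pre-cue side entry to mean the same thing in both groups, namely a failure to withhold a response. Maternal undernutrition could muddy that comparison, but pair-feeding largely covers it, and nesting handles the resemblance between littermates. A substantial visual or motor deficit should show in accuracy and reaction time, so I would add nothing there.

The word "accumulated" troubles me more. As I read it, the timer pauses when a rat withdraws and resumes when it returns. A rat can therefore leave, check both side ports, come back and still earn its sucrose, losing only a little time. But would every failure to wait get as far as a side port? A rat could just as well pull out, stop itself and go straight back. It could do that several times in one trial and still score the same as a rat that never moved. Since turning back takes less effort than a full excursion, and trained rats know that unlit ports pay nothing, I would expect these aborted responses to be the more frequent kind. If ethanol mainly makes rats more likely to start responding, the rarer side entries could show little difference, and I would drop a useful model. Short holds hardly test waiting, so they could dilute the effect further.

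I would therefore keep the accumulated hold, which makes these events visible, and add one main outcome alongside side entries: pre-cue withdrawals followed by a quick return with no side visit, counted per trial. I would set duration cutoffs blind to group to exclude beam flicker and long absences, then fit both outcomes with the planned models, looking particularly at long holds. I would keep the model if exposure clearly raises either, using open-field activity to judge whether restlessness could explain it, and would not reject it on side entries alone.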